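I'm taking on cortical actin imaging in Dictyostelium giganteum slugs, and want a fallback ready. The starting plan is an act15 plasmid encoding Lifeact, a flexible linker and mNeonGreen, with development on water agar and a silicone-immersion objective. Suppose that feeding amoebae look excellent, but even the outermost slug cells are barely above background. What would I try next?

The construct would be unchanged between the good images and the bad, while the cells around it had become something else. Differentiated cells may make less of a protein, but they may also remove it faster, sometimes by recognizing a loose end. Those explanations call for different repairs.

In my fusion, the loose C-terminus belongs to mNeonGreen. If that's the weakness, I could work through promoters to no purpose, or wrongly decide that slug cells have little cortical actin.

In D. discoideum, this arrangement can lose most of its brightness by the slug stage, and switching to coaA doesn't save it. Degradation is probable but unproven. Since results vary between labs even in that species, it's just a lead to check in mine.

My next construct would therefore be mNeonGreen, linker, Lifeact, stop. I'd also make one ending in Achilles, the yellow protein preferred when the tag must go last, though that pairing is untested. Holding vector, promoter and exposure constant, I'd image growing cells and the front and back of about ten slugs for all three, then calculate the fraction of background-subtracted signal retained. If the exposed mNeonGreen is responsible, both replacements should beat the original, and I'd take the better one after confirming its pattern with phalloidin.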